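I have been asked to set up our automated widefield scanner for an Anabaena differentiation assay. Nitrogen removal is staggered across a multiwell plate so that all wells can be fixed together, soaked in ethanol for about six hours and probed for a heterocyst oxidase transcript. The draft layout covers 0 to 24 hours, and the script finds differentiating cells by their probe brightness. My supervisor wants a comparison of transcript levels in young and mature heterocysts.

Extend the layout to at least 48 hours, and identify cells without using probe brightness. Those are my two priorities, because the draft puts its oldest wells right where heterocysts may be temporarily undetectable. Labeling tends to hold until around 20 hours, can vanish near 24, and can reappear a day later. The probable cause is changing envelope permeability, so switching microscopes will not avoid it.

I will start extra wells 48, 40 and 32 hours before fixation. The script should find cells in brightfield, flag those with weak pigment, and split them by envelope thickness. Only then should it read the probe image and calculate each group's positive fraction. That keeps dark heterocysts in the denominator and stops bright old ones from being filed as fresh proheterocysts.

Every age also needs an unprobed well, a ribosomal RNA access well and material for RT-qPCR. Intensities will remain semiquantitative. The timing has little independent support and could shift in plates, so I will run a pilot, remembering that recovered cells may be unrepresentative.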